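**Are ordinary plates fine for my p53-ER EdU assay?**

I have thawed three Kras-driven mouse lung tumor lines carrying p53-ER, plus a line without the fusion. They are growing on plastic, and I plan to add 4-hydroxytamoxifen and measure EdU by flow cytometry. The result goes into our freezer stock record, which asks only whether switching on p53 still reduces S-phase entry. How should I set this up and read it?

The usual approach is to treat monolayers, and its weakness is that it can miss p53-driven death. That matters when someone wants to know whether p53 would kill cells in a tumor. Lines like yours may only arrest on plastic while also undergoing apoptosis in Matrigel, so that question calls for 3D cultures with monolayers beside them.

Your record asks only about S-phase entry. Monolayers detect arrest adequately, so go ahead with your plates.

1. Seed all four lines in replicate wells, sparsely enough that vehicle cultures will still be subconfluent at harvest. Crowding reduces proliferation and would shrink the difference you are looking for.
2. Let the cells attach overnight. Add 100 nM 4-hydroxytamoxifen or an equal volume of vehicle, and refresh both every day.
3. At 72 hours, pulse with 10 µM EdU for about an hour, keeping the timing identical across wells. Leave one well unlabeled for gating.
4. Trypsinize, fix, and permeabilize the cells. Run the click reaction according to your kit, then add a DNA stain.
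5. Gate on single cells and calculate the S-phase fraction as EdU-positive cells divided by all single cells.
6. Compare each treated line with its own vehicle control, and repeat on another day to confirm the result.

A stock passes if treatment reproducibly lowers its EdU-positive fraction while leaving the fusion-free line essentially unchanged. If that control also drops, check the drug concentration and preparation before crediting p53. If vehicle wells label poorly, look at their density and their recovery from thawing.

For a passing stock, write "p53 activation reduces S-phase entry in monolayer culture." That fully answers the question on the record.

Should a later project ask about killing, be aware that the format effect comes from one mouse system and varies between labs, so it would need checking in these lines. Your stock test needs no gels.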